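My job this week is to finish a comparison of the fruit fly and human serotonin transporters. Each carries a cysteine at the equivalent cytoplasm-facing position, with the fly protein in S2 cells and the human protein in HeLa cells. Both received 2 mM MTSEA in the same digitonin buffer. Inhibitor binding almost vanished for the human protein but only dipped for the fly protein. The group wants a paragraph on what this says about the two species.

I cannot write that paragraph yet, because the host membranes differ too. The same digitonin dose may open one cell type and leave the other largely sealed. Since inhibition equals the fraction modified times the effect of modification, the fly protein could look tolerant simply because little of it reacted. Millimolar MTSEA does not guarantee entry.

For each host, I will test digitonin from zero to well past 25 μg/mL against five-minute exposures to 1 μM through 5 mM MTSEA. After washing, I will express specific binding relative to cells given the same detergent without reagent. Each host then gets the lowest dose at which inhibition is maximal and those controls still bind well. I have no good basis for predicting that dose in S2 cells.

At those doses I will calculate k = ln(2)/(t × IC50), in seconds and molar units, and confirm that each parent lacking the cysteine reacts far more slowly. If fly inhibition stays partial despite more detergent and more reagent, a species difference becomes worth discussing.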